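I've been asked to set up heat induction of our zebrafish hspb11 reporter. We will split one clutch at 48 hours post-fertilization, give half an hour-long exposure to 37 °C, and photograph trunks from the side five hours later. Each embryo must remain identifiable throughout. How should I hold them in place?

Variation between clutches is the obvious worry, but these will all be siblings. Less obvious is that whatever restrains a living specimen may also act on the tissue being measured.

Tools for observing can reset the biology, in controls too. A slow calcium indicator, strongly expressed in mouse dentate gyrus neurons, makes the cells it monitors more excitable, even to the point of seizures.

My habitual tool would be tricaine, which pushes the other way and silences trunk muscle. A response depending on that muscle would read low, and I might blame the line.

This reporter does appear to follow the muscle activity that warming provokes: standard tricaine during the heating hour alone eliminates induction. So I'll put embryos singly in numbered wells with room to move, 20–30 per group, and confirm that heat increases twitching. Anesthetic goes in only when I orient them for photography.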